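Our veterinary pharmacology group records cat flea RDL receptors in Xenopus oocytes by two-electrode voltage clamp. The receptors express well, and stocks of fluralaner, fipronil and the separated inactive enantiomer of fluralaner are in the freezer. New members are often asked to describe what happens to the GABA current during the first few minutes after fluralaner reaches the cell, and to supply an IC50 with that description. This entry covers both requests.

Record the first contact separately, because an allosteric antagonist can increase current before inhibiting it. On unexposed Drosophila RDL, lotilaner arriving with low GABA lifts the first peak to about 130% of control, and only later peaks fall to about 70%. Neither an IC50 nor slow binding predicts this. The evidence is limited to that drug and receptor at one pair of concentrations, so test whether fluralaner does the same on flea RDL.

1. Measure a GABA concentration-response curve and choose EC10 or below. This limits desensitization and leaves room for the current to grow.
2. Take an oocyte that has never met the drug, since earlier exposure can hide an initial increase.
3. Give five 30-second GABA pulses at one-minute intervals. A stable baseline lets you distinguish a drug effect from drift.
4. Apply fluralaner and GABA simultaneously for two to five pulses on that schedule. Do not let the drug arrive early, or you may miss its first effect.
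5. Measure the peak and end current of every pulse, because the effect can change within 30 seconds. Express each as 100 × test current / corresponding current in the last control pulse.
6. Report each pulse separately. This is essential, because an enlarged first response averaged with a reduced second one can look like no effect.
7. Repeat in fresh cells with fipronil and with the inactive enantiomer. Fipronil, an open-channel blocker, should inhibit in the first pulse, showing that the rig can detect immediate block. The enantiomer should stay within about 10% of control, which argues against an application artifact. Check its chiral purity, since traces of active compound matter at high doses.
8. Obtain the IC50 in other cells, preincubating for about 75 seconds per concentration and testing with GABA near EC50. This measures developed block, so report it apart from onset.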